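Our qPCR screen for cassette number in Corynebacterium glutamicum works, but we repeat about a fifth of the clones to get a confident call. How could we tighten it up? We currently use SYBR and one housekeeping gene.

I'd switch to a duplex probe assay, with the cassette in FAM and the reference in HEX. Measuring both in one well cancels most pipetting error, which is often what makes calls borderline. Start with 70 to 120 bp amplicons, 400 nM primers and 200 nM probes, and confirm that both run at 90 to 105% efficiency together. Use triplicates with about 1 to 5 ng of DNA, aiming for Cq values of 18 to 25.

Before ordering, look at why clones get repeated. Scattered technical replicates point to pipetting or too little template. Tight replicates that land between integers suggest DNA quality, growth state or a mixed colony. If the trouble is mostly at high copy number, you are reaching the method's limit: one versus two copies is a full cycle, but four versus five is only 0.32.

For the in-between values, restreak and choose a single-copy reference within about 10 kb of the integration site, outside any homology arms, or at a similar distance from the origin. Replication inflates loci near the origin, even in slowly growing cells. Harvest all clones at the same stage of stationary phase, but don't assume that removes the bias. To check, measure the neighbouring gene against your housekeeping gene in wild type harvested the same way. C. glutamicum lyses poorly, so use bead beating or lysozyme at 20 mg/ml for an hour at 37 °C before cleanup. A sample whose ratio changes on tenfold dilution probably contains inhibitors.

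Put a verified single-copy strain on every plate, prepared alongside the samples, and ideally a two-copy strain as well. Fix the calling rule beforehand, for example within 0.25 of an integer for one to three copies, and check it on those controls.

If you'd rather keep SYBR, add a second reference gene, with both positioned as above, normalise to the geometric mean, and pipette 4 to 5 µl of dilute template into each of four replicates. That is cheaper for occasional screens and may be enough. Above about four copies, use qPCR to rank clones and confirm the finalists by ddPCR, digesting between tandem cassettes so they separate. Try the changes first on a dozen clones you previously had to repeat.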